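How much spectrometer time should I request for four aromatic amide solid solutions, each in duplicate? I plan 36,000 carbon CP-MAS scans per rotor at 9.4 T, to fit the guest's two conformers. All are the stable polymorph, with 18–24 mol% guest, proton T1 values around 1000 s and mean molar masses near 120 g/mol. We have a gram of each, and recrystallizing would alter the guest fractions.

Before multiplying by eight, look at what one repetition costs. In any heavily averaged measurement, the recovery time gets multiplied by a huge number and ends up dictating the calendar. Your protons need a recycle delay of about 1300 s, which makes each rotor an eighteen-month experiment. Trim that to a night and you'll have a few dozen scans, with any trend in conformer ratio swamped by noise.

So the booking depends on sample preparation. You can dope these powders paramagnetically without dissolving them. Ball-milling dry with copper(II) chloride can take T1 from over 1000 s to about 1 s and leave the polymorph unchanged. The interior protons probably reach the copper through spin diffusion.

Try one composition first, keeping some untreated for an independent check of the populations. Use 1.8 mg of anhydrous CuCl2 per 100 mg, which is 1.6 mol%, and mill at 30 Hz for half an hour. Compare powder patterns before and after, including peak positions, since those track guest content. Then run saturation recovery from 0.01 to 30 s, plus a few much longer delays to catch any slow fraction.

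If T1 comes out near 1 s, a 1.3 s delay gives 13 hours per rotor, or 104 hours altogether. Request six days, check every milled portion by diffraction, and set each rotor's delay from its own measured T1.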